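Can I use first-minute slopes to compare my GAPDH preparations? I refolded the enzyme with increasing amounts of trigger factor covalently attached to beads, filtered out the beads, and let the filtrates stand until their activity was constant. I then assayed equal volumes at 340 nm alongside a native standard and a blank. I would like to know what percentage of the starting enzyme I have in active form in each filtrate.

Yes, initial rates are right here. They undercount refolding when soluble chaperone travels into the assay and keeps recapturing nearly folded subunits, delaying assembly. In that case you would record well past the lag and fit the steepest linear stretch. Your trigger factor left with the beads, and assembly finished before you measured, so that cause of delay is absent. Fit the first minute as planned and calculate 100 × (filtrate slope − blank slope)/(native slope − blank slope), with the standard matched to the amount of enzyme expected at full recovery.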